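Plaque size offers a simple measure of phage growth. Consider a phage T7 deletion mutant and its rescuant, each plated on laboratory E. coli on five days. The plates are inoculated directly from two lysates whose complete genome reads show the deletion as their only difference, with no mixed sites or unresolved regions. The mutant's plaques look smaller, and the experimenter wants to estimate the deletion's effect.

The usual analysis credits the size difference to the edit. Its weakness is that stocks checked only at the target can differ by a dozen or more protein-altering mutations elsewhere. Here, however, the very lysates plated already match across the rest of the genome, so no further sequencing is needed.

For each day, subtract the rescuant's mean plaque diameter from the mutant's. Report the average of the five differences with its paired t confidence interval. Attribute the effect to the deletion, including any influence it has on neighbouring genes.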